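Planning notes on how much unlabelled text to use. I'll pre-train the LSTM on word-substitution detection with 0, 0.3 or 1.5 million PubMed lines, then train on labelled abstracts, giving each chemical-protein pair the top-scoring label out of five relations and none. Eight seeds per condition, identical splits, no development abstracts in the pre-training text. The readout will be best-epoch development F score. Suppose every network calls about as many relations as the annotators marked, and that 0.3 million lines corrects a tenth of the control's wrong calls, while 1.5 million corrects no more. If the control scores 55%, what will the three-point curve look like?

F is the harmonic mean of precision and recall, which works out to twice the correct relation calls divided by the sum of predicted and annotated relations. When those two totals match, precision, recall and F are equal.

Could pre-training raise F merely by changing how readily the network calls a relation? That would require the number of calls to differ between conditions, and here every network makes about as many as the annotators did. With the denominator effectively fixed, F can rise only through more correct calls, so a gain reflects better discrimination.

For every 100 annotated relations, the control makes about 100 calls, with 55 right and 45 wrong. Correcting a tenth of the wrong calls adds 4.5 right ones, giving 59.5. The larger corpus adds nothing further.

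The curve will therefore rise and then flatten, at about 55%, 59.5% and 59.5% for 0, 0.3 and 1.5 million lines. I'll plot the means with the spread across the eight seeds and use 0.3 million lines, which gives the same benefit with a fifth of the text.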